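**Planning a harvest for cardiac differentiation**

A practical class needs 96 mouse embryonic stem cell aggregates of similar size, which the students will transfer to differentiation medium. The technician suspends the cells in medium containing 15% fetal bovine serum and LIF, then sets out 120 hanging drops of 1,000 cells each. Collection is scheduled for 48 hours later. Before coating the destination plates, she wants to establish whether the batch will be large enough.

Yield depends on the medium together with the vessel. Drops of this cell number in serum-free N2B27 usually develop several aggregates of differing sizes, making drop number a poor guide. These drops contain serum and LIF, in which the cells gather into a single body, so the ordinary calculation applies.

Multiply the number of drops by the fraction recovered. The technician can expect about 120 broadly similar aggregates, each founded by roughly 1,000 cells, and must recover 80% to supply the class. She can coat the plates and collect as usual.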